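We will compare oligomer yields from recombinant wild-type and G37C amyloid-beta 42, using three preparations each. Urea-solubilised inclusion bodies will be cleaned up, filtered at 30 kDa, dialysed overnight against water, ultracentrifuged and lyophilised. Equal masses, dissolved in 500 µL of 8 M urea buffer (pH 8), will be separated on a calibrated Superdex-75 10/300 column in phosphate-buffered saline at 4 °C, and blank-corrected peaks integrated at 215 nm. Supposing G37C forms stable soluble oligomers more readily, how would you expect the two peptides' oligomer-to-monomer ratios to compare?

If this comparison misled despite good calibration, clean blanks and consistent preparations, the unseen step would probably lie between dissolution and detection. Peptide leaves the urea behind as it travels through the column, so monomers could assemble during the run. This is quite plausible for amyloid-beta 42, and it means the peaks need not represent what was loaded. However, both peptides undergo the same transfer into saline at the same mass and temperature, and assembly during that transfer is itself an expression of the tendency being compared. Erasing the difference would require nearly complete oligomerisation of both, or faster assembly of wild type. The first is unlikely during a short, cold, diluting run, and the second runs against the premise.

The new cysteine also deserves attention. With no reductant specified, G37C can form disulfides during dialysis and handling, and urea will not break them. A roughly 9 kDa dimer could merge with the monomer peak or be counted as oligomer. Larger assemblies should elute well ahead of both, near the void volume, so dimer would have to swamp the monomer region to hide a substantial gain. Disulfides that stabilise those assemblies are part of the mutation's effect, and a reduced aliquot would show their contribution.

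G37C should therefore give the higher oligomer-to-monomer ratio, with a larger early peak and relatively less monomer than wild type. Any dimer shoulder should be integrated separately, and the ratio reported as oligomer yield under this preparation and separation procedure.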